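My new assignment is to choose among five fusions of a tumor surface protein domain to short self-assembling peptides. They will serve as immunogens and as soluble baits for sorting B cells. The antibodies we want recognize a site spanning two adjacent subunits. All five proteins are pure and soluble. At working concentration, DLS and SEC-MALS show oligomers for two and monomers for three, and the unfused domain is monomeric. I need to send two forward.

Is there any reason to distrust the sizing here? If I only wanted stronger responses to epitopes present on a single subunit, I would keep the monomers, since a peptide fusion can improve immunogenicity without assembling detectably. But our site spans two subunits. A lone subunit does not carry it, and higher titers against the rest of the domain would not help us. The bait also has to present that site in buffer at working concentration, which is just where the measurements were made.

So assembly is a proper requirement, and I will apply it in the ordinary way. The three monomeric fusions are out, and the two oligomeric ones go forward. I see no need to spend chip time or imaging animals trying to rescue the others.

I will collect the oligomer peaks and confirm that they remain assembled after storage and labeling. Since the right mass does not guarantee the native interface, I will also check binding to an interface-specific reagent if we have one, and then book the immunizations.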